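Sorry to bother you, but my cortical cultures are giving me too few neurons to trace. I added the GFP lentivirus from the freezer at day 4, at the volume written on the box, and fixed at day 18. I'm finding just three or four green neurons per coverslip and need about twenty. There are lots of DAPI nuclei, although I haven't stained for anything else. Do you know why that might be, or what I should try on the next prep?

My best bet is too little active virus. Lentivirus loses titre with freezing and thawing, and the volume on the box may have been worked out for another batch or cell type. The other main possibility is that few neurons survived, since plenty of DAPI nuclei at day 18 could be mostly glia.

You can tell these apart by staining your existing coverslips for MAP2 and GFP. Plenty of MAP2-positive neurons with few green ones points to the virus, while few neurons points to the culture. If anti-GFP reveals many more cells, expression was just weak, and you may already have enough to trace.

For the virus, try one, three, ten and thirty times the stated volume at day 4, with a couple of coverslips each. You need about six times more labelled cells, so five to ten times is a sensible guess. Choose the lowest dose that gives about twenty, because overlapping arbours are hard to trace. Use single-use aliquots stored at -80°C, and check for green cells after a week. Look up the promoter too, as CMV is often weak in neurons and favours glia, whereas synapsin is more dependable.

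If neurons are scarce, plate around 50,000 per square centimetre on well-rinsed poly-D-lysine in Neurobasal with B27, triturate gently, and change no more than half the medium at a time. Sterile water between the wells limits evaporation, and 1 to 2 µM AraC from around day 3 to 5 helps if glia are taking over.

Should even the highest dose fail, get fresh virus or transfect a GFP plasmid with Lipofectamine 2000 or calcium phosphate at around day 7. The low efficiency suits tracing nicely, giving bright, well-separated neurons.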